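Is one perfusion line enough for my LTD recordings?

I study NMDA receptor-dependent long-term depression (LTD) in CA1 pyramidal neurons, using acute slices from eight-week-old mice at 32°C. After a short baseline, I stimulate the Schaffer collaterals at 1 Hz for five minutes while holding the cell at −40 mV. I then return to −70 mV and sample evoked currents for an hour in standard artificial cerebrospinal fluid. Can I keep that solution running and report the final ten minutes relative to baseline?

Yes, that is the normal procedure, and it suits your experiment.

An extra line matters when LTD is induced by adding NMDA to the bath. In slices from young adult mice, even 20 µM for three minutes can leave some cells permanently depolarized if it is merely washed away, probably because the drug stays in the tissue and continues to activate receptors. There, you would follow it at once with five minutes of the antagonist APV at 100 µM, using solutions with 1.3 mM magnesium and 1 mM ascorbate.

You activate the receptors with synaptically released glutamate, which diffusion and uptake remove quickly after each pulse. Induction stops when you end the train and restore the holding potential, leaving no applied agonist to clear. An antagonist afterward would serve no purpose.

Keep the same solution flowing, resume your baseline test frequency, and divide the mean amplitude in the final ten minutes by the baseline mean. Track access resistance and holding current as usual, and use recordings without the induction train to estimate rundown.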